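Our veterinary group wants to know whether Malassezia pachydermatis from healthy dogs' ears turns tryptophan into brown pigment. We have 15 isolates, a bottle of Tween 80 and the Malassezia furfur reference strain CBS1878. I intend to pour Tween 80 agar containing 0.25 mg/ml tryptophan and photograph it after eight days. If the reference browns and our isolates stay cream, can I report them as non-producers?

That result would leave them unclassified. In M. furfur, the agar can hide a producer: CBS14141 looks weak on Tween 80 agar with up to 0.5 mg/ml tryptophan, but browns with increasing dose on peptone-free modified Dixon or minimal agar. Your reference browns on all three, so its colour cannot vouch for other isolates. Whether this extends to M. pachydermatis isn't established, but a negative report shouldn't rest on that agar alone.

Use peptone-free modified Dixon, which takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Prepare plates with 0.1, 0.25 and 0.5 mg/ml L-tryptophan and plates with none. Start from the M. furfur conditions of 30 °C and readings on days 4 and 8, and check that your isolates grow. Judge the colonies and surrounding agar against each isolate's own unsupplemented plate.

Report any isolate that grows but remains cream as showing no tryptophan-dependent browning on this medium under these conditions.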